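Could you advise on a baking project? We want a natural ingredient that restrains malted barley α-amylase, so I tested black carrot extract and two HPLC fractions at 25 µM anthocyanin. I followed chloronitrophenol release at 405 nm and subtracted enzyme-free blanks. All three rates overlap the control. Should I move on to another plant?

Most people would repeat the blanks, but black carrot preparations can inflate the apparent product signal, hiding inhibition, and enzyme-free blanks miss this. Measure heat before moving on.

Load a titration calorimeter with 1 mM substrate and 0, 25 or 100 µM anthocyanin. Inject amylase once, to about 5 nM. Inhibition lowers the initial power and lengthens the reaction, leaving total heat similar. If only calorimetry detects it at 25 µM, rank by calorimetry.

Findings vary between labs, so check your barley system by running commercial cyanidin-3-glucoside through both assays.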